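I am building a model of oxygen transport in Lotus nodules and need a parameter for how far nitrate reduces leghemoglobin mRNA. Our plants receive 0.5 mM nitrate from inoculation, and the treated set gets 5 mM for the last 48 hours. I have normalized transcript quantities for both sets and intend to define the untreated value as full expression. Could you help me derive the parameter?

Define full expression with plants that never received nitrate. Nodules form well at 0.5 mM, yet 48 hours at that concentration can roughly halve leghemoglobin mRNA, which would make your fold repression about twofold too small.

Grow a fresh inoculated batch on nitrogen-free medium. Split it into 0, 0.5 and 5 mM nitrate groups for the final 48 hours, adding a salt-matched KCl group. Give your model each gene's expression divided by its zero-nitrate value. Avoid simply rescaling the old data, since a brief exposure may not reproduce weeks of feeding.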